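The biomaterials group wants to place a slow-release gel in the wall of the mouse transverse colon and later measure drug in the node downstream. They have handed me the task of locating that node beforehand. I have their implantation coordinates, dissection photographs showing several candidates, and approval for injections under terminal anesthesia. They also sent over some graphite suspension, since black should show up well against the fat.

Contrast is useless unless the tracer travels. Graphite and India ink stay in the intestinal subserosa without visibly draining, so I could inject perfectly and find nothing. Evans or Chicago blue at 2% would move, but widely enough to implicate nodes unrelated to the implant site. I will get AMI black Chinese calligraphy ink, which gives a confined spot and reaches the node in seconds.

The reason these inks differ is untested, and the evidence covers just one brand of each. I will therefore try mine undiluted in the ileum, looking for a tight deposit with a blackened lymphatic and node inside a minute. Good pockets with no movement mean I need another ink.

At the implant coordinates, I will uncover the nodes, start filming, and inject 10 µl through a horizontal 29G needle, bevel up. After checking for a subserosal pocket, I will trace the vessel and take the one-minute photograph. I expect the smaller colonic node. Fluorescent antigen in separate mice, followed by node-by-node cytometry at 24 hours, should place labeled dendritic cells there too.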